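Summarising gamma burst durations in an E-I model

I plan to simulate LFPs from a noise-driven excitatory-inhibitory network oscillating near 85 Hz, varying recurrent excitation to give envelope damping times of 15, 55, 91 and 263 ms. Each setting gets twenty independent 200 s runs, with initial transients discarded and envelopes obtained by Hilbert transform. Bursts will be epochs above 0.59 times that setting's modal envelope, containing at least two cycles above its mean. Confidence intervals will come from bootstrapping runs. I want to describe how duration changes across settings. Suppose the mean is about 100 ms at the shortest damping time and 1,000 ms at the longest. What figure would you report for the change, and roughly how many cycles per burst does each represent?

Let's put the arithmetic up first. At 85 Hz a cycle lasts about 11.8 ms, so 100 ms is 8.5 cycles and 1,000 ms is 85 cycles.

Now we ask whether the cutoff could manufacture that difference. For a roughly Rayleigh envelope, 0.59 times the mode is exceeded about 84% of the time, so it is permissive and will merge some neighbouring peaks. But we rescale it to each setting's own mode, so it sits at about the same percentile throughout. Larger amplitude alone therefore can't lengthen the bursts. What changes is how slowly the envelope wanders, which is the property we want. Another cutoff would change the absolute durations, but producing a false tenfold trend would require drastically different envelope shapes across settings.

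Then we have the requirement for two cycles above the mean, about 24 ms. This rejects brief noise crossings and selects more strongly when damping takes only 15 ms, raising that setting's mean relatively more. It helps explain why duration need not track the 17.5-fold change in damping time exactly, and it works against the increase we see.

We would report a roughly tenfold increase in mean burst duration, from about 100 to 1,000 ms, or from about 8.5 to 85 cycles per burst, as damping time rises from 15 to 263 ms. We'd give the burst definition and the bootstrap interval for the ratio alongside it.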